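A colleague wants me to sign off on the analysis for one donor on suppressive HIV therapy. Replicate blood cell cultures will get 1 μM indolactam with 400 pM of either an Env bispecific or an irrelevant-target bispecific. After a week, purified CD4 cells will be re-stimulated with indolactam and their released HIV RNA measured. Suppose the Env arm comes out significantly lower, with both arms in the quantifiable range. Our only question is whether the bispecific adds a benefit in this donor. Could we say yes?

Two rounds of indolactam make me pause, because the first alone lowers the response to the second in about half of donors. That causes trouble when the combination is compared only with untreated cells, so that the bispecific gets credit for the agonist's work. It could also cause trouble when active and control look alike and too little signal remains to tell them apart.

Neither applies here. Both arms receive the same agonist, so its own effect is already in the comparator. We are also supposing a significant reduction between quantifiable readings, so I have no null to interpret. Vehicle and agonist-only cultures would tell me whether this donor's baseline had moved, but neither answer would change my reply to the question asked.

The ordinary analysis will do.

1. I will confirm that both arms come from the same cell preparation, with the same antiretroviral cover, agonist dose, timing and bispecific concentration.
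2. I will check that equal numbers of purified CD4 cells go into re-stimulation, and that the supernatants are collected and assayed together.
3. I will treat separate cultures as the replicates, averaging any repeated PCR wells within each culture.
4. I will compare log RNA between the arms with the planned test, and convert the difference back into an active-to-control ratio with its confidence interval.
5. I will express the benefit as a percentage reduction, 100 × (1 − ratio), and plot the individual cultures beside it.

I will word the conclusion in terms of inducible RNA, since we are not counting dead cells, and tie it to this donor and this regimen. If the result comes out as supposed, I will sign off without requesting more cultures: yes, the Env bispecific lowers inducible HIV RNA beyond what indolactam with the control achieves.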